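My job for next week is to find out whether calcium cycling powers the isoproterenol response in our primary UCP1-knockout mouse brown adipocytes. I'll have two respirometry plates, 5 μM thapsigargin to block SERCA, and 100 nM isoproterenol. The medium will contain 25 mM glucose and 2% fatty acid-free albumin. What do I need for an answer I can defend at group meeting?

Above all, I need readings from before the thapsigargin goes in. In these cells it pushes resting oxygen consumption up while the stimulated peak holds. If I pretreat in the incubator, I'll subtract an elevated baseline and mistake the smaller difference for inhibition.

So the drug goes in an injection port. I'll measure rest, inject drug or vehicle, follow the trace for an hour, and then stimulate. From each peak I'll subtract the untreated resting rate and, separately, the rate just before isoproterenol.

Even an intact peak won't settle it, since thapsigargin might add one kind of respiration while taking away another. I also want parallel FCCP wells in case the cells are simply at their limit.

The second plate is for 72-hour Atp2a2 knockdown and, in other wells, an hour of 20 μM BAPTA-AM. I'll check that expression drops and calcium is buffered. I need both because another isoform could cover for SERCA2. I'll present both subtractions, and if the response withstands both tests, I'll conclude that calcium cycling isn't a major driver.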